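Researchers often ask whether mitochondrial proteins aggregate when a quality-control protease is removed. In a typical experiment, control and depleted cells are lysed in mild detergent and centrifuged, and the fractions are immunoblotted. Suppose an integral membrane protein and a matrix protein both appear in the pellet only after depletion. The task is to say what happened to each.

**What does this establish?**

It shows reduced extractability. Such pellets mix resistant aggregates with easily dispersed material, a particular concern for membrane proteins.

**How can the two be distinguished?**

Sonicate half of each detergent lysate on ice before centrifugation. Spin both halves identically and compare the proportion of each protein that pellets.

**How is the outcome read?**

Depletion-dependent pelleting that withstands sonication supports aggregation. When the membrane protein is released but a known matrix aggregate remains, describe the former as detergent-insoluble but sonication-sensitive. Its folding state is still unknown.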